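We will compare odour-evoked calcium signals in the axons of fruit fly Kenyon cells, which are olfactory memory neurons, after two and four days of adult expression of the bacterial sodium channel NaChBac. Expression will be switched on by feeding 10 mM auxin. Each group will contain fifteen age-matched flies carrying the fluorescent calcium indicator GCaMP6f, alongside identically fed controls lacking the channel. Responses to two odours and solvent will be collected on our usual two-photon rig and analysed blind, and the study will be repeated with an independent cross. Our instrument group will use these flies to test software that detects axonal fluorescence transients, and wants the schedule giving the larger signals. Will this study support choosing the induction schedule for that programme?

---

Longer expression of NaChBac need not give larger calcium signals. The channel opens at relatively negative voltages and inactivates slowly, which can increase excitation, but sustained depolarisation can inactivate native sodium channels, and neurons can compensate by reducing their own excitability. Kenyon cells also recruit feedback inhibition. Four days could therefore give smaller responses than two. This would undermine a choice based on assumed channel dose, but the study measures both schedules directly, so either ordering is usable.

Auxin feeding and age could affect physiology independently of the channel. Age matching deals with the latter, and identically fed controls show what each feeding schedule does without NaChBac. If indicator abundance also varies with induction time, it could contribute to a difference in fluorescence. That would complicate an explanation of the mechanism, but the software will encounter the same fluorescence whatever its cause.

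GCaMP6f is a nonlinear reporter, so it can miss weak activity and compress very strong responses. Its signal is therefore an imperfect measure of spiking. The instrument group, however, wants axonal fluorescence transients from these flies, and those are the quantity being compared. Two odours reduce the chance of selecting a schedule on one peculiar response, while solvent trials reveal signals caused by airflow or delivery.

Variation among flies could obscure the ranking. With fifteen per group, the standard error of a difference is about 0.37 of the between-fly standard deviation, so a difference of around one standard deviation should usually be detected. Blind analysis limits selective scoring, and the independent cross tests whether the ordering repeats. A much smaller difference might remain unresolved, but then either schedule would serve the software test about equally well.

The study should go ahead as designed. It is very likely to support the choice of schedule, because it compares the actual candidates, in the intended flies, on the signal the programme needs. Whichever schedule gives the reproducibly larger transients is the one to use.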